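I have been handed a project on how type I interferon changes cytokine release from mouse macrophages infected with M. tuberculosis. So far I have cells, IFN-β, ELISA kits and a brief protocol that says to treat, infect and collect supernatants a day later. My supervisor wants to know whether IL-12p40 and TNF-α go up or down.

First I must control the interval between treatment and infection, because it can reverse the answer. I will dose 12, 8, 4, 2 and 0 h ahead, infect and harvest together, and divide each concentration by its untreated, infected control. I expect both cytokines to fall at 0–2 h and rise at 8–12 h. Reasoning from IL-10 would mislead me, since it increases on both schedules. The evidence is slim, so I will repeat the series independently. Receptor knockouts would need a prediction and test of their own.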